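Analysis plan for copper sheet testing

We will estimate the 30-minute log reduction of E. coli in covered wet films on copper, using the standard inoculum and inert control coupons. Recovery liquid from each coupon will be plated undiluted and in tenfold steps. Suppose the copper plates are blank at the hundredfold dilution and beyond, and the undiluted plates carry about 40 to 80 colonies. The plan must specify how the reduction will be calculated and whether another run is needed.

A change of inoculum would be warranted if even undiluted liquid held too few survivors to count. We would then use more cells, with pre-culture and exposure time fixed because both influence killing. On wet metallic copper, E. coli's half-hour log reduction does not measurably weaken across approximately 10^5 to 10^9 cfu/mL, although laboratories differ on this and we would compare both densities side by side first.

Here the undiluted plates are countable. The blanks further along the series reflect over-dilution, so the assay already has the range it needs.

For each copper coupon, we will divide the undiluted colony count by the volume plated and multiply by the total recovery volume. Controls will be calculated likewise from their countable plates, multiplied by the dilution factor. Blank high-dilution plates will not be averaged in as zero survivors. We will report R = log10(control count / copper count), with its spread across replicate cultures.

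The standard inoculum will be retained, and the undiluted plates will supply the result without a further run.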